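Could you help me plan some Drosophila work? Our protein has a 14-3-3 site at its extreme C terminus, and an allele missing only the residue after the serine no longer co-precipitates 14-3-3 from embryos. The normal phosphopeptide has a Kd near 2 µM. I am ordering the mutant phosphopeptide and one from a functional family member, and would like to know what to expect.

Plan for roughly 6 to 50 µM, or 3 to 25 times your normal peptide's value. The mutant could even bind better than the functional family member. Your embryos may have lost phosphorylation as well as some affinity, which together can empty a co-precipitation lane, whereas the purchased peptide is fully phosphorylated.

My range is borrowed from a couple of channel tails, so test it by titrating 10 nM labelled peptide with up to 100 µM fly protein. In parallel, quantify phosphorylation in embryos on phosphate-affinity gels, including phosphatase-treated and serine-to-alanine controls.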